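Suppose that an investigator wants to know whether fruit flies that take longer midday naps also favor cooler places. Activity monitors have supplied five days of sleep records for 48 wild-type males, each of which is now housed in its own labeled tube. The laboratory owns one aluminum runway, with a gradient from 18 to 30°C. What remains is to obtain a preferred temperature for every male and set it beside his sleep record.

The usual approach allows 20–30 minutes per fly, but this duration, borrowed from group assays, stretches testing across hours during which preference climbs. Flies tested alone settle in about three minutes. Release one, leave it undisturbed that long, and record the temperature where it sits. Tracking is unnecessary. With two minutes of handling, 120 ÷ 5 = 24 males fit into two hours, so two matching mid-afternoon sessions suffice. Because support for this timing comes from one laboratory, first check that readings at 3, 10 and 20 minutes agree on your runway.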